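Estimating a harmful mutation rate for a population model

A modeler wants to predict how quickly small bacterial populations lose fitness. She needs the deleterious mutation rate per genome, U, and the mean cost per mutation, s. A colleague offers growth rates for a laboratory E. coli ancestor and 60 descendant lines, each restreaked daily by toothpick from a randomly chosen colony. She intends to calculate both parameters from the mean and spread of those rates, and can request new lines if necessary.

Let D be the decline in mean relative fitness per generation, and V the increase in variance among lines per generation. With equal, harmful effects and no selection, D = Us and V = Us². Hence U = D²/V and s = V/D.

Now consider how each founder is obtained. A colony holds N viable cells. Cell i has heritable growth rate zᵢ and probability pᵢ of founding the next colony. Writing wᵢ = Npᵢ gives

Expected founder growth rate = Σpᵢzᵢ = colony mean + Cov(w, z).

A toothpick makes w large in one region and zero elsewhere. The starved center is thought to favor slow, stress-tolerant cells, making the covariance negative, whereas the edge favors fast growers. Choosing colonies randomly leaves this term intact, and it accumulates at every transfer. Center picking thus inflates D, and edge picking shrinks it. At a given V, any factor of error in D is squared in U.

The covariance vanishes when every pᵢ equals 1/N, which dictates the procedure.

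1. Mark each plate before inoculation and use the isolated colony closest to the mark.
2. At a constant age, collect that entire colony, including its rim and avoiding neighbors.
3. Vortex it in 1 mL of sterile phosphate-buffered saline until fully dispersed. This equalizes the probabilities.
4. Plate promptly at a dilution established to give separate colonies.
5. Count N periodically by dilution plating, and calculate D and V using log₂N generations per transfer.

Selection during growth still shifts the colony mean. Simulate repeated growth to N and random founding, with and without growth effects, and compare the mean, variance, and fraction of improved lines with the data. Carry all compatible parameters into the population model, and count mutations by sequencing.

For the existing lines, report the region picked and test stress survival against the ancestor. The covariance is too poorly known to supply a correction factor, so she should request resuspended lines.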